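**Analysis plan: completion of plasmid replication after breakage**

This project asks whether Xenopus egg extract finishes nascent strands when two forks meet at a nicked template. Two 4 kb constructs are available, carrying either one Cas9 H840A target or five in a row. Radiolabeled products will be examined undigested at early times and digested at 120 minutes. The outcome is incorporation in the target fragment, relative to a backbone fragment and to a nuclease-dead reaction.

The primary analysis will use the single-target construct, with six replicates. Although five targets increase collapse, they can prevent detectable completion, possibly because Cas9 remains bound.

Early linear (L) and circular (C) monomer signals will give the collapsed fraction, f = 2L/(L + C). We will infer repair only if the outcome exceeds 1 − f/2, adjusted for replication efficiency.

Before accepting a negative result, we will run a positive control with enzyme-free tandem nicks, shielded from ligation by flanking Tet repressor. Baseline signal from five targets will not count as evidence against repair.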